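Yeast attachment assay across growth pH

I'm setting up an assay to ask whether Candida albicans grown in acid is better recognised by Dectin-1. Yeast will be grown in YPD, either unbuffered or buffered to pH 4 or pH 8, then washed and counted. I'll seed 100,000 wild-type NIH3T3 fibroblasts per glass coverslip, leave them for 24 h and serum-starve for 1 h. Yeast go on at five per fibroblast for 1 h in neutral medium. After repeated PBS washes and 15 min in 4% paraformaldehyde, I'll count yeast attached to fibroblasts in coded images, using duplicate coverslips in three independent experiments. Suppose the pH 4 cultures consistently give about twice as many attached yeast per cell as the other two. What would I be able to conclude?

Let's draw what the yeast can bind to. Growth in acid can expose more β-glucan on Candida, and Dectin-1 recognises β-glucan, so the idea is sensible. But Dectin-1 is mainly a myeloid receptor, and wild-type NIH3T3 fibroblasts don't express it at functional levels. They become useful for this assay when we introduce the receptor. As planned, we have only the background control, so even a perfectly reproducible doubling would come from another interaction.

Could altered surface charge explain it? Growth pH can remodel wall mannans and proteins, and those changes could survive washing. Assaying everything in neutral medium removes immediate protonation differences, and physiological salt screens much of the electrostatic interaction, so charge alone is an uncertain explanation for a twofold effect. Changes in adhesins or hydrophobicity could readily contribute, as could clumping that makes one attachment count as several yeast. These counts wouldn't distinguish them.

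We could conclude that growth at pH 4 increases attachment to NIH3T3 cells under these conditions, but nothing about recognition by Dectin-1. To test that, we should compare Dectin-1-expressing NIH3T3 cells, with surface expression confirmed, against matched empty-vector cells for all three yeast cultures. We would look for receptor-dependent attachment above that background to increase after acid growth, and for laminarin or a blocking antibody to remove it. Staining the yeast with soluble Fc-Dectin-1 would provide an independent check of ligand exposure.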